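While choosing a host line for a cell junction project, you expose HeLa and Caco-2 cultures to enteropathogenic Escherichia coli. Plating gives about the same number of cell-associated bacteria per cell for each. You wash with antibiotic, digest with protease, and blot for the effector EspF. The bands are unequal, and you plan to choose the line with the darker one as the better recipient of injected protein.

**What else could darken the band?**
That line might internalize severalfold more bacteria, whose EspF also escapes digestion. Plating hides this by pooling internal and attached bacteria.

**How would you check?**
In matched infections, antibody-label external bacteria, fix, permeabilize, and label all bacteria with another fluorophore. Count doubly labeled (external) and singly labeled (internal) bacteria per cell, then compare each between-line ratio with the EspF ratio.

**When is injection a reasonable reading?**
It is reasonable when uptake is similar or negligible. If EspF tracks internal counts, uptake could explain the difference.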